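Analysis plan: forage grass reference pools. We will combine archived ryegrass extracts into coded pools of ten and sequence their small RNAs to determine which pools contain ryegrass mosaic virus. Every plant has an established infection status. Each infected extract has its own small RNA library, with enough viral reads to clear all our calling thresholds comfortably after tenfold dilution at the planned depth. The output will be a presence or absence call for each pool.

Calls will be made directly from the sequencing. Pooled field grasses ordinarily need RT-PCR screening as well, since a virus can go unseen even when most plants test positive, most likely through poor viral small RNA yield in some of them. Here, every infected extract is already known to supply enough reads at this dilution, which leaves no weak contributor to overlook. An added screen is therefore unnecessary. We will apply the usual thresholds and score each pool as positive or negative for ryegrass mosaic virus.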